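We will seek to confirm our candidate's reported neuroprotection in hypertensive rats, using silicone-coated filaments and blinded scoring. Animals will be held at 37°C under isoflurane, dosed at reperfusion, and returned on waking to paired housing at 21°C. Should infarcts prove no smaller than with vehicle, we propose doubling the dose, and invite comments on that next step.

Before raising the dose, examine the point where regulation passes from equipment back to animal. If the animal isn't yet capable, every group receives an unplanned treatment from its environment.

Here that treatment would be cooling, which protects the brain. Your controls might already be partly rescued, leaving less benefit to detect. Cooling might also enhance a drug, though that is unproven, so a null result would be hard to interpret.

After isoflurane surgery, vehicle-treated rats at 21°C can bottom out near 34.5°C about 45 minutes after waking, probably through thermoregulatory impairment that outlasts the gas. Stroke animals likely dip too, and offsetting fever cannot be assumed. I would repeat the original dose with cages half over 37°C mats for six hours, logging core temperature every five minutes for a day. Escalate only if the drug still fails under measured normothermia.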